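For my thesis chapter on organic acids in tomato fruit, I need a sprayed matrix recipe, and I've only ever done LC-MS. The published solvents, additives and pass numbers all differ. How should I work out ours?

I'd start with NEDC at 7 mg/mL in 70% methanol, without additives, in negative mode. It gives little background around malate (m/z 133.014) and citrate (191.020). Published recipes differ partly because sprayers do, so compare matrix deposited per area rather than pass numbers.

On an HTX-style sprayer, try 70 °C, 0.06 mL/min, 1200 mm/min, 3 mm track spacing, 10 psi nitrogen and a 40 mm nozzle height. Twelve passes deliver a nominal 0.14 mg/cm². First spot standards with matrix, both on the slide and on spare tissue, to check detection and suppression.

Next, cut serial sections about 20 µm thick, going thicker if ripe fruit tears. Embed in carboxymethylcellulose if needed, since OCT contaminates spectra. Thaw-mount on conductive ITO slides and vacuum-dry promptly, because these acids move readily in wet tissue.

Compare 6, 12 and 18 passes, then 50, 70 and 90% methanol at the best loading. Wetter spraying extracts more but blurs the image, so choose the strongest signal over background that keeps tissue boundaries sharp. If acids leak beyond the section, lower the flow or lengthen the drying time between passes. Confirm the winner on three fruits on different days.

If NEDC disappoints, try 9-aminoacridine, particularly if you also want phosphorylated metabolites, or 1,5-diaminonaphthalene, which is sensitive but more hazardous and must be made fresh. If you later try an additive, compare closely spaced concentrations with plain matrix and check that the crystals on the tissue stay fine and even, since the useful range may be narrow.

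Finally, use your LC-MS on dissected pericarp and locular gel to validate the regional differences. It also helps with identity, since mass alone cannot separate citrate from isocitrate. Spraying isotopically labelled citrate and malate evenly over the section lets you correct for local suppression.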